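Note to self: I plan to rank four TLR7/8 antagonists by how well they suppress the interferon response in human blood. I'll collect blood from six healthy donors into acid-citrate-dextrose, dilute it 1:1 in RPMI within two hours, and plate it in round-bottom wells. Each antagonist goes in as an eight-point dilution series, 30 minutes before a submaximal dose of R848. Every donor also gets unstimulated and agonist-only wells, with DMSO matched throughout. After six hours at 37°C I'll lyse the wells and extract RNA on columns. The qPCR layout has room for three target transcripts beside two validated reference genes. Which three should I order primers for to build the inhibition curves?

The readout is RNA from whole blood six hours after R848, and the purpose is to rank four antagonists. I need transcripts that are strongly induced by then, measurable in every donor and closely tied to type I interferon.

Familiar interferon signatures are largely built for patients whose cells have been exposed for days or months. They can include IFI27 and SIGLEC1, which accumulate slowly and may offer little range in a six-hour culture. Here, plasmacytoid dendritic cells must first secrete interferon, leaving only a few hours for other leukocytes to respond. That favours fast responders such as IFIT1, RSAD2 and MX1.

Measuring IFNA or IFNB1 would be closer to the receptor, but those messages are transient, come from relatively few cells and lack introns, so residual genomic DNA could distort the bottom of the curves. CXCL10 is strongly induced but also responds to interferon gamma and NF-κB. IL6 and TNF report the inflammatory arm, which is a different question from the one I am asking.

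Acid-citrate-dextrose lowers free calcium and pH, which could reduce the response or alter endosomal accumulation of weakly basic compounds. However, dilution in buffered RPMI softens the acidity, interferon receptor signalling does not depend strongly on external calcium, and every compound sees the same matrix. I see no reason to change genes for that. Globin RNA matters little for targeted qPCR, the two-hour handling window is reasonable, and DMSO is matched. Each donor's own controls account for differences in baseline expression.

Saturation is the remaining concern, because a little interferon can drive these genes a long way, making inhibition appear only at higher antagonist concentrations. The submaximal agonist dose addresses this, provided it is submaximal for these particular transcripts.

I will order primers for IFIT1, RSAD2 and MX1, normalise to the two reference genes, and fit inhibition within each donor between the unstimulated and agonist-only wells. My one check will be a short R848 titration in citrated blood to confirm that the chosen dose sits below their plateau. I am confident that this panel suits the experiment, though closely matched antagonists may remain tied.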